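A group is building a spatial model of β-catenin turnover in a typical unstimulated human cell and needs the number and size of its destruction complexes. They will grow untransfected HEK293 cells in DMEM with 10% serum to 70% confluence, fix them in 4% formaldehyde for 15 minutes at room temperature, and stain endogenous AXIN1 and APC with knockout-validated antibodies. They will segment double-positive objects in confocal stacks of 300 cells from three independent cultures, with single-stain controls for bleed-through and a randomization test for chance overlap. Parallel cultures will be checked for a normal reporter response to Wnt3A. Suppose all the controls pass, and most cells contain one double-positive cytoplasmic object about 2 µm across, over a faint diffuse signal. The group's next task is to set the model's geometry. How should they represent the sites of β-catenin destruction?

The staining itself is credible. Knockout validation makes antibody cross-reaction unlikely, and the single-stain and randomization controls dispose of bleed-through and chance overlap. Formaldehyde can redistribute proteins, but it would hardly create exactly one large body per cell across three cultures. AXIN1 and APC very probably do share a structure in these cells.

The model, however, concerns a typical human cell, and all 300 measurements come from one line. Why would that line have a single object? The centrosome can recruit Wnt pathway proteins and would explain the number, although 2 µm is large for an interphase centrosome. The origin of HEK293 offers a closer fit. These cells were transformed with adenovirus 5 DNA and, even when untransfected, express the viral E1B-55K protein. It accumulates in a large cytoplasmic body, usually one beside the nucleus, which sequesters p53 and other host proteins.

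If that body also collects AXIN1 and APC, a point on which results from different labs are mixed, the antibodies would correctly report their overlap in every culture. The Wnt3A response could be normal too, because a dispersed pool could regulate β-catenin while the body contributed nothing. Nor does faintness make that pool negligible. A sphere 2 µm across occupies about 4 femtoliters, so in a cytoplasm of roughly 1,000 femtoliters it could be twenty times brighter than its surroundings and hold less than a tenth of the protein.

Building the model around this object would force β-catenin to travel to one sink, introducing gradients and transport delays that ordinary cells may lack. The viral explanation is likely rather than proven, but nothing measured shows that destruction happens in the body. Co-staining for E1B-55K and repeating the imaging in a nontransformed line such as primary fibroblasts would establish whether it deserves any place in a general model.

Meanwhile, the group should represent destruction as distributed through the cytoplasm, in many complexes below optical resolution, and leave their number and size as free parameters that these images have not determined.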